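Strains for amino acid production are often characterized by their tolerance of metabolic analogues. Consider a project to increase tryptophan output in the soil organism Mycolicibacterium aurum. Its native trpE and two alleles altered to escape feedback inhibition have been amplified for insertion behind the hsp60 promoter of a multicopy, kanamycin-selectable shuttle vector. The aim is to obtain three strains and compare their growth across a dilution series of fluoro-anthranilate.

The two variant plasmids should be established directly in the mycobacterium. Passage through E. coli DH5α can give no correct variants even when the native gene clones easily. The probable reason is that hsp60 drives expression in E. coli, allowing uninhibited TrpE to deplete chorismate or accumulate anthranilate. Neither rich broth nor omission of the partner subunit is a dependable safeguard.

Prepare electrocompetent cells in advance and test them with intact vector, since ligations transform far less efficiently. Clone directionally, desalt each variant ligation into water, and electroporate most of it. Spread the entire recovery on kanamycin, alongside a vector-only ligation control. Identify candidates by PCR across a vector-insert junction, then digest and sequence amplicons covering the promoter and complete gene. Returning the plasmid to E. coli for analysis would restore the original obstacle. Assay confirmed strains without tryptophan.

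Evidence for this approach is limited, and its use in M. aurum is an extrapolation. To check, transform DH5α with a little of each ligation. Obtaining only the native construct suggests selection against the variants.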